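A dye dripped into a mouse's nose marks the macrophages living in its lungs. During allergen challenge, dendritic cells can briefly acquire it too, possibly by eating labelled cells. Check only at the start and finish, and you will overrate the dye's specificity.

Now picture a bacterial culture turning brown. The pigment's precursor can peak at the first tinge and then disappear, probably by oxidation. Analyse the dark broth and you may reject the correct pathway. In both cases, the evidence comes and goes while nobody is sampling.

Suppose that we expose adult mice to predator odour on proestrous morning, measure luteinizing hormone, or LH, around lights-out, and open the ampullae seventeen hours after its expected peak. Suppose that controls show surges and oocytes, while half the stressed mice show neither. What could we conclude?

Oocytes in the ampulla are as temporary as that dye signal or that precursor. If they arrive early and move on, we overestimate blockade. Fortunately, these can be followed.

We could conclude only that normally timed ovulation was disrupted. Some stressed mice with flat evening LH and empty ampullae have oocytes further down the oviduct, apparently from early ovulation, although no early surge has been demonstrated. So before you score ovulation as absent, tease open both oviducts completely, and write down the position of the oocytes along with their number. If both are empty, report that none was detected by collection, since it could still have come later.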